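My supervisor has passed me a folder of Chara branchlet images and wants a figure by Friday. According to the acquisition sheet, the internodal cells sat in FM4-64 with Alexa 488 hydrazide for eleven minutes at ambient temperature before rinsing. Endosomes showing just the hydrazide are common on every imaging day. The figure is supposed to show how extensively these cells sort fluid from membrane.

A quick count could label nearly half the fluid-filled endosomes as sorted when the dyes simply cleared the wall at different times. That bias would recur daily, so consistency doesn't reassure me. I need fresh cells, iced with both dyes for 45 minutes so that each arrives before uptake resumes. After a cold wash and 40 warm minutes, I'll count what proportion of hydrazide puncta show FM4-64, beside chase-matched warm-loaded cells. Wall retention isn't proven, but if the gap mostly closes, my caption will say probable staining or detection effect.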